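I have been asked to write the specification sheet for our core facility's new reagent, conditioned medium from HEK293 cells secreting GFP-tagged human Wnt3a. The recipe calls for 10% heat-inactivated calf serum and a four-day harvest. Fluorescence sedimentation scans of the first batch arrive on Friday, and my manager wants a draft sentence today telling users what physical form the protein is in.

Ordinarily I would write "afamin-bound," since serum supplies that carrier, but inactivation at 56 °C weakens serum's ability to form the complex. I should expect a diminished 7 S peak and mainly large assemblies, which account for roughly half the signal even with undamaged afamin. That needn't spoil the reagent, as they seem to stay active and Wnt-binding proteins can separate them. The evidence is mostly from mouse Wnt3a, so I'll compare peak areas from cultures given our lot unheated, heated, and heated with purified afamin before finalizing the sheet.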